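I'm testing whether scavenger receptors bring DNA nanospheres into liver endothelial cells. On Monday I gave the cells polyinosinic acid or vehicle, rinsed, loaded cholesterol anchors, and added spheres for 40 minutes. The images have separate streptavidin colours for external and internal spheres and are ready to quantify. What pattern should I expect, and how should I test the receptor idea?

Expect less signal in both compartments. Although blocked entry sounds as if it should leave more spheres outside, pretreatment can also reduce attachment through synthetic anchors. A dim interior alone therefore cannot implicate scavenger receptors.

1. Verify that cells stayed healthy, buffers matched, and unpermeabilised controls lack the internal colour.
2. Remove background and divide each treated per-cell signal by its own vehicle value. Call the surface ratio S and the internal ratio I.
3. Compare them before drawing any conclusion. If I is much lower than S, entry probably suffered too. If they track together, having fewer attached spheres may be explanation enough.
4. Run a sphere dilution series on vehicle cells, since halving binding need not halve uptake. Plot internal against surface signal and see whether treated cells fall beneath the curve.
5. Check anchor loading with a fluorescent complementary strand, then test your assignment with click anchors, unanchored spheres and binding at 4 °C.

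My prediction rests on limited evidence, and the cause of the binding loss is unknown. Your surface channel will show how much it matters here.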